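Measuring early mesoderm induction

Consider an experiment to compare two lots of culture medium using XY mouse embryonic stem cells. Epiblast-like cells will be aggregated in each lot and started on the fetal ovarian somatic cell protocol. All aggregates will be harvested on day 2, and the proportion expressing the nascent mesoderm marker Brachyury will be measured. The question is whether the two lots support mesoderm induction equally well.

Whether a differentiation protocol needs adapting depends on the stage being measured. The ovarian protocol does need adapting when XY cells are carried onward to make testicular somatic cells. They otherwise become female-like, and supplying more FGF9 has no notable effect. Such experiments call for 20 μM of the WNT inhibitor IWR1 on day 4, followed by a day 8 check for higher Amh and lower Foxl2 than in vehicle controls.

Here the harvest falls on day 2. The cells are forming nascent mesoderm, gonadal sex has not been specified, and the experiment ends two days before the inhibitor would be added. The opening days are the same whether the eventual goal is ovarian or testicular cells. Adding a WNT inhibitor during them would only oppose the signal that drives the induction being measured.

The standard procedure is therefore correct. Use CHIR99021 at 14 μM for both days, keep aggregate size and the other additives constant, and include replicate cultures for each lot. Harvest on day 2 and compare the Brachyury-positive fractions directly.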